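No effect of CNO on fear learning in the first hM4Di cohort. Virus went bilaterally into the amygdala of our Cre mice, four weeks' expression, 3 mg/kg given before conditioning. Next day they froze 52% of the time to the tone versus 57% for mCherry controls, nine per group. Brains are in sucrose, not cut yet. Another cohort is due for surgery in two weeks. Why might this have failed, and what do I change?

My first suspect is missed or sparse expression, so cut the brains now. Map mCherry blind to freezing, and see whether good bilateral hits froze less. Misses call for new coordinates, checked with dye. Weak expression calls for checking genotypes and virus titre.

If expression is good, suspect inadequate silencing. Give fresh, fully dissolved CNO 30 minutes before conditioning, and verify inhibition by slice recording or c-Fos in spare injected mice. Deschloroclozapine at 0.1 mg/kg is the fallback.

If silencing works, strong training may be masking a partial effect, so try three pairings at about 0.5 mA. These cells may also be dispensable, which pan-neuronal hM4Di as a positive control would help establish.

Nine per group only detects large effects, so plan on about 15, and let the histology decide whether surgery goes ahead.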